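Gene annotation software is meant to tell us what a bacterium's proteins do. It scores each against profiles of known families and accepts matches above a threshold. Distant relatives can do the same job yet score too low, so unfamiliar bacteria seem to have holes in their metabolism.

Likewise, FTMap finds drug pockets by counting clusters of simulated probes. Its cutoff, borrowed from soluble proteins, rejects many real pockets in membrane receptors, probably in part because other sites draw probes away. Both tests expect every true case to resemble the familiar ones.

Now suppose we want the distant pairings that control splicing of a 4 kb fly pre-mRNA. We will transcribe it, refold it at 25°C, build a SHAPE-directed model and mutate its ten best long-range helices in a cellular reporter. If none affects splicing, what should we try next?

Notice that every candidate passed one entrance test, and such tests lose the atypical. Low reactivity is our profile score or probe count. Our divergent relative would be a helix that is open in the tube, probably because it forms fleetingly or needs proteins. We might wrongly abandon long-range pairing altogether.

For this transcript that is only a suspicion. But SHAPE describes the dominant refolded conformation, and sampling more structures or nudging parameters may not recover what it hides. So fold the whole sequence again without SHAPE, allowing any pairing distance. Rank the newly appearing helices separately, keeping those with reactive strands or local partners. Then mutate each strand, and see whether combining the mutations to restore pairing also restores splicing.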